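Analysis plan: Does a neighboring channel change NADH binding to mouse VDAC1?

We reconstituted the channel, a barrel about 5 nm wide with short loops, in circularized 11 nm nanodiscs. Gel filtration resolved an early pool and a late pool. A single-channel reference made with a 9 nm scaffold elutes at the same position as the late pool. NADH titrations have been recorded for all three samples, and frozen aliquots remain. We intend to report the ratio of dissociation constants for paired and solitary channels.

These pools form when scaffold rings of fixed length close around different mixtures of channel and lipid. A lone channel sits in a broad patch of bilayer. A second channel takes the place of much of that lipid and can yield a more compact disc that elutes later. Calling the early pool "paired" could therefore invert our ratio, so occupancy will be settled before affinities are compared.

1. We will test the fit. The bilayer is about 11 − 2 = 9 nm across, while two channels need 10 nm. A pair should force an oval, lipid-poor shape.

2. We will estimate lipid content from N = 2(A − nP)/a. The area inside the belt, A, is about 64 nm², the footprint including the pore, P, is about 20 nm², and a is 0.6 nm² per lipid. This gives roughly 145 lipids for n = 1 channel and 80 for n = 2, before deformation reduces the area further.

3. Because the second channel removes nearly half the lipid and adds little outside the membrane, we will provisionally treat the late pool as paired. Its match to the reference's elution volume does not establish occupancy, since the scaffolds differ.

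4. We will keep the pools apart and count channels in cryo-EM class averages of each. Calibrated gel densitometry will give a second estimate, n = 2 × (moles of channel/moles of scaffold). Total mass will not decide the matter, because lost lipid can offset added protein. The reversal has little direct documentation and its mechanism is inferred, so the counts will override our prediction.

5. We will inspect the reference for shrinkage, absent lipid density and an unresolved internal helix. A tight belt may alter conformation and hence binding.

6. We will divide the dissociation constant of the confirmed two-channel pool by that of the confirmed one-channel pool, both in the 11 nm scaffold.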